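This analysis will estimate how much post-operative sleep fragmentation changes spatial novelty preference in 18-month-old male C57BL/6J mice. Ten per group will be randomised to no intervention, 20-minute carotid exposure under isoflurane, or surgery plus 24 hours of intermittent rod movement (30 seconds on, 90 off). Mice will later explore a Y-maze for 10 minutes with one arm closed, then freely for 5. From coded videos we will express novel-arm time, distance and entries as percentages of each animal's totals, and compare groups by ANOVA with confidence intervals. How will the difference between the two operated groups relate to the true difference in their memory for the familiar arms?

Let's start with what we measure. A mouse that remembers two arms tends to favour the third, so we expect novel-arm share to fall towards roughly a third as memory weakens. Both operated groups receive the same anaesthesia and surgery, leaving the rod treatment as their systematic difference.

Could a day of disturbed sleep simply make old mice sluggish? It could, but we divide by each animal's totals. A mouse making eight novel entries out of twenty scores 40%, as does one making four out of ten. Slowing down mainly makes the percentage noisier. To create a substantial bias, fatigue would have to leave mice parked in the start arm, or prevent them from sampling both open arms during training. Ten minutes is generous for learning two short arms, and such immobility is unlikely after this mild procedure. The total distances and entries we already collect would reveal it.

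We might also worry that stressed mice recognise the new arm but avoid it. That would require a selective aversion to novelty, and with three similar enclosed arms, it is a less likely explanation than weaker recognition.

So we should expect the difference between the operated groups to be a reasonable estimate of their difference in spatial recognition, with the right direction and no major distortion from reduced activity. If fragmentation impairs memory, its group should sit closer to chance on all three measures. We should report the effect in percentage points of preference, with its confidence interval, since preference tracks memory without being a linear scale of it.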